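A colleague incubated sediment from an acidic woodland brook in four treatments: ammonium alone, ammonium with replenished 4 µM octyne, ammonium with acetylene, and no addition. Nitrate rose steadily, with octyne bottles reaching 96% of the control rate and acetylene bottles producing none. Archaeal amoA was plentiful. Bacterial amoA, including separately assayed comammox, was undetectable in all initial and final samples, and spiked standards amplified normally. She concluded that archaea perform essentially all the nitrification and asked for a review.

Nitrate formed under octyne comes from archaea plus any ammonia-oxidizing bacteria that the inhibitor fails to stop. With little growth and unaffected archaea, the octyne-to-control ratio is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity remaining. Reading R as a goes wrong when a sediment holds an active bacterial population that partly escapes the dose.

Here there is no such population to escape. Bacterial amoA was undetectable at both ends of the incubation, even in bottles given ammonium and no inhibitor. The spikes argue against a failed assay, and the separate comammox test covers the bacteria that standard primers miss. Her ordinary calculation is appropriate, and it runs as follows.

1. Take the slope of nitrate against time for each bottle and divide by dry sediment mass. Nitrate is the right basis because ammonium released from sediment can hide some consumption.

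2. Confirm that acetylene stopped production. It did, which supports ammonia oxidation as the source and leaves no background to subtract.

3. Use the unamended bottles to describe nitrification supported by the sediment's own nitrogen, keeping the partition to bottles that received equal ammonium.

4. Assign the octyne rate to archaea and divide it by the uninhibited rate. This gives a share of 0.96.

5. Subtract the octyne rate from the uninhibited rate to obtain the octyne-sensitive remainder, and attach uncertainty from the replicates. A gap of 4% may be ordinary bottle variation and does not establish a bacterial contribution.

6. Report the rates and share with the gene assays' detection limits, stating that they describe these incubation conditions.

There is no reason to fit a model of residual bacterial activity or repeat the work at other doses. Her conclusion that archaea account for essentially all the measured nitrification can stand as written.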